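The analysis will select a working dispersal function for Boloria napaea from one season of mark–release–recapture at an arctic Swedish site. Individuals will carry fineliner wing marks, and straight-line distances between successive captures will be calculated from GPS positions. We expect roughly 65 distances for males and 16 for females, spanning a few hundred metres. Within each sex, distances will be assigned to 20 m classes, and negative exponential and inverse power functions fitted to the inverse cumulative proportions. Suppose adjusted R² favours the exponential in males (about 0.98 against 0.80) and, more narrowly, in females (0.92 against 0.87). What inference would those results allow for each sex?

I would first consider what capture and marking do to the butterfly. A fineliner adds negligible mass, its solvent dries quickly, and a small mark should barely affect basking. Netting and handling can rub off scales or provoke an escape flight, but to change the curve they would have to displace many animals by tens of metres or impair them lastingly. With gentle release at the capture point, that is unlikely to dominate movements spanning hundreds of metres.

The distances then pass through GPS and binning. Position error of a few metres is small beside a 20 m class, and a few hundred metres gives you roughly ten to twenty classes. Because the proportions are cumulative, they are exact at each class boundary, so changing the width mostly samples the same curve at different points. The power fit is somewhat sensitive to the first class, but I would not expect that to reverse 0.98 against 0.80. The female result is more fragile, mainly because each observation is about 6% of the sample and one or two long flights define the tail. Cumulative points also share observations, so high R² values come easily and a gap of 0.05 means little.

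Finally, you only recapture animals where you search. Missing those that leave thins the tail and favours the exponential. This matters greatly for extrapolation to kilometres, but much less for describing movements within the site.

For males, you can reasonably adopt the negative exponential as the better working description over the observed range. For females, it is a sensible provisional choice, but 16 distances do not clearly distinguish it from the inverse power function. Report both female fits, and see how often the ranking holds when you resample individuals. Neither result establishes rare long-distance dispersal rates, and the narrower female margin is not evidence that the sexes follow different functions.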